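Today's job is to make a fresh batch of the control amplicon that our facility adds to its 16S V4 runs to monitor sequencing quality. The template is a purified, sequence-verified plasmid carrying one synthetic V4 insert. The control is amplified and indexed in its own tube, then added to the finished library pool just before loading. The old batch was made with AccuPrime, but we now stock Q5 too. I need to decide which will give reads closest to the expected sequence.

I should use Q5, choosing it on base fidelity in the ordinary way.

I did pause over this, because fidelity is a poor guide for the community libraries on the same runs. In those reactions, a partly extended strand from one species can anneal to another species' gene and be finished as a chimera. A very accurate enzyme can make several times more of these than a less accurate one. Denoising clears most wrong bases, whereas chimera callers let many chimeras through, so for those libraries I would compare enzymes by measuring chimeras in a mock community.

That problem needs different but related templates in one reaction, and my template is a single insert. Any incomplete strand will resume on an identical copy and give the intended sequence. The control meets the other libraries only after its PCR is over. The polymerase artefact left to worry about is misincorporation, which is exactly what fidelity describes. It matters here because any base miscopied in the tube will look like a mistake by the sequencer.

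My steps are as follows.

1. I will set up Q5 reactions with the diluted plasmid and our indexed primers, alongside a no-template control and away from community extracts.
2. I will use the annealing temperature recommended for these primers with Q5, since the old programme may not suit it.
3. I will run the fewest cycles that give enough product, because base errors accumulate with copying.
4. I will check for one band of the right size and an empty control lane, then purify and quantify the product.
5. I will sequence an aliquot and divide mismatched bases by total aligned bases to get the raw error rate.
6. I will record that rate as the baseline for the new batch and freeze the remaining aliquots.

This job needs no mock community comparison.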